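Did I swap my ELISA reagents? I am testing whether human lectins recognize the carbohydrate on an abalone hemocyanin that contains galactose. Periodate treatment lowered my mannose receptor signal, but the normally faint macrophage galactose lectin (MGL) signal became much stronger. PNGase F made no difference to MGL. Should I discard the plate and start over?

Periodate leaves some sugars intact, including 3-substituted galactose and GalNAc, which lack vicinal diols. One preparation can therefore lose mannose receptor ligands while gaining MGL binding, possibly because buried residues become reachable. That mechanism remains unproven. PNGase F also leaves some glycans behind, so an unchanged signal cannot exclude carbohydrate recognition.

Keep the plate. Repeat across several periodate concentrations with a mock-treated control, reduce leftover aldehydes, and check that EDTA and GalNAc each block MGL on the oxidized protein. Include an oxidized nonbinding glycoprotein to test for general stickiness.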